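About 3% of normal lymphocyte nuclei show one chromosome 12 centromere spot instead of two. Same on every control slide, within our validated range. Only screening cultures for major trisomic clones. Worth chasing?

No, it isn't worth chasing. A single spot in about 3% of normal nuclei is ordinary background for a centromere probe, usually because the two signals overlap or lie too close to resolve, and occasionally because one hybridizes weakly. Yours is stable and within your validated range.

It also has almost no effect on your screen, since losing a spot at that rate would hide only a few percent of the cells in a trisomic clone. Keep scoring your usual number of nuclei (200 is typical) against your three-spot cutoff, and look again only if the control rate drifts out of range or the signals become faint.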